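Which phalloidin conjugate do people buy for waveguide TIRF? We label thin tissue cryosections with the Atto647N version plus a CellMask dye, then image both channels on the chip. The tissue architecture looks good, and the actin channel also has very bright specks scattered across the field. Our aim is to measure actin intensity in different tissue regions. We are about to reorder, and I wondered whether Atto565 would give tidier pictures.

On waveguide chips, dense bright specks appear with either conjugate when CellMask is also applied, whereas phalloidin by itself does not produce them. A new fluorophore would therefore leave the likely cause in place.

Keep your Atto647N and split consecutive sections between two chips that never share solutions. Label actin on one and membranes on the other, and take intensities from the first. This advice rests on limited observations, so image phalloidin with and without CellMask, changing nothing else. If the bare waveguide is still speckled without it, investigate other causes.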